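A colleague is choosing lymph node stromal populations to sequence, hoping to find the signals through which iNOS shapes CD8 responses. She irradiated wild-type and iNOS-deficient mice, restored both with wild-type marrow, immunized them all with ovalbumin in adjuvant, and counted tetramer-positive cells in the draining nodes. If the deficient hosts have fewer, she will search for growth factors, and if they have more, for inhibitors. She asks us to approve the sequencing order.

Hold the order, because these counts could point her in the wrong direction. Irradiated iNOS-deficient hosts can fail to trap circulating lymphocytes in inflamed nodes, even though intact knockouts swell normally. Missing precursors can then make a suppressor look supportive. She should repeat with unirradiated mice of both genotypes and unimmunized controls in every group. Within each group, divide immunized by unimmunized geometric mean cellularity, for total cells and for bystanders. If swelling is comparable, interpret the tetramer counts against the intact mice. If deficient hosts stay near one while controls swell, the stromal effect is unresolved.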